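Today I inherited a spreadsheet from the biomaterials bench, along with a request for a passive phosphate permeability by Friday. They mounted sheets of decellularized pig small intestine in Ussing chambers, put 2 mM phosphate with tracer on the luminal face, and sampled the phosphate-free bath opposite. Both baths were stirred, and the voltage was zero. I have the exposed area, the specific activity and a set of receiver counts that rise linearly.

Counts like these come from phosphate diffusing across a sheet, plus whatever living cells carry across. In fresh intestine at 2 mM, even a little saturated carrier could contribute heavily, and I would need the opposite gradient to check for symmetry. These sheets are decellularized, so nothing remains to drive active transport, and one direction will do.

I'll convert counts to cumulative amount, correct for withdrawn samples, and fit the slope while the receiver is still dilute. Then I'll report P = slope/(area × donor concentration) as the scaffold's passive permeability.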